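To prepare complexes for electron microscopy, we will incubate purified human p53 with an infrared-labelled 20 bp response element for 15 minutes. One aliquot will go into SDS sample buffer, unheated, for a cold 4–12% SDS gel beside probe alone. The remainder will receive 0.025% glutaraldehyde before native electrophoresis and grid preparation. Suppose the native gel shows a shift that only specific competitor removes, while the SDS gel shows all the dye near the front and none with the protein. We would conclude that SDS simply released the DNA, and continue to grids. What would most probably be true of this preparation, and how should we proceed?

p53 holds its response element through hydrogen bonds, salt bridges and shape recognition, using a zinc-containing core domain that is only marginally stable. I would expect SDS to unfold that domain even without heating, leaving a 20 bp duplex to run near the front. So the SDS result is what an ordinary noncovalent complex should give.

Could a covalent intermediate be hiding? I know of no step in p53 binding that joins protein to DNA, and cold, unheated handling would favour preserving such a link. Could the dye at the front instead be degraded probe? This gel might not distinguish short fragments from intact duplex, but extensive digestion would destroy the binding site, and that fits poorly with a shift removed only by specific competitor.

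The two aliquots also differ in fixation, so I should ask whether glutaraldehyde manufactured the shift. It reacts mainly with lysines and links protein subunits much more readily than it links protein to duplex DNA. Indiscriminate trapping would not explain the competition pattern. It could damage binding by modifying a DNA-contacting lysine, but the native gel examines material after fixation, so at least some complexes survive. The SDS aliquot never saw fixative and tells me nothing about crosslinks in the grid sample. Unbound protein and some aggregation remain possible, since the dye reports only DNA, but those are matters for routine grid screening and particle classification.

I am fairly confident that the preparation contains sequence-specific, noncovalently assembled complexes, most likely p53 tetramers on DNA, with some subunits subsequently crosslinked by glutaraldehyde. Release by SDS is the sensible reading, and I would continue to grids as planned.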